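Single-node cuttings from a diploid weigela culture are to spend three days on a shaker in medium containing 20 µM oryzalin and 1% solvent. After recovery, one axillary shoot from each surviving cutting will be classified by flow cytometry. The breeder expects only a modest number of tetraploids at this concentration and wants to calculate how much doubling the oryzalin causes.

Shake an equal number of cuttings with solvent alone, measure their ploidy too, and subtract their tetraploid yield from the treated yield.

The reason lies in what each cutting experiences. Let b be its chance of giving a tetraploid shoot after excision, solvent, shaking and subculture. Diploid stock and axillary growth do not guarantee that b is zero. Let d be the net change in that chance when oryzalin is added. If x of N treated cuttings give tetraploids, x/N estimates b + d. That single fraction cannot separate the two terms, however large N becomes.

If y of M identically handled, drug-free cuttings give tetraploids, y/M estimates b. Hence d is estimated by x/N − y/M. Report its confidence interval, and compare small counts by Fisher's exact test.

Little is known about b, which may be negligible in weigela or may reach several percent. Ignoring it barely alters a high yield, but at the low yield expected here, b could be the whole result.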